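Does a mutant lack only the function it was built to lack? Some membrane proteases use the same two residues to cut proteins and to shelter an uncut partner. Mutate either, and the partner's protection goes, apparently proving that cutting was needed. A mutation elsewhere that stops cutting alone leaves the partner protected. Where two jobs share a part, it takes a more selective change to tell them apart.

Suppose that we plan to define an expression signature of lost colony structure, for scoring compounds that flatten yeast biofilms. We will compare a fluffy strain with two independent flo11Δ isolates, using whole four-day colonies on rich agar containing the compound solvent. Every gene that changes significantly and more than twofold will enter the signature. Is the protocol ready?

The signature rests on a single way of abolishing a trait. Anything abolished along with it will be counted as part of that trait, however well the isolates agree. Structure here is like cutting, and the counterpart of sheltering is probably feedback from Flo11 to its regulators. Deleting FLO11 represses TEC1 and MGA1 and alters many other genes, although colonies can lose their structure with hardly any expression change. The signature would thus favour compounds that lower FLO11, and could miss others that flatten colonies equally well. The protocol needs a smooth strain that keeps expressing FLO11.

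1. Delete the cell wall gene CIS3 in the same parent, keeping two independent isolates.
2. Confirm smoothness and largely retained FLO11 expression on your plates, since this control is established in only one background.
3. Sequence all strains together.
4. Admit only genes that change by similar amounts in both deletions, even if few remain.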